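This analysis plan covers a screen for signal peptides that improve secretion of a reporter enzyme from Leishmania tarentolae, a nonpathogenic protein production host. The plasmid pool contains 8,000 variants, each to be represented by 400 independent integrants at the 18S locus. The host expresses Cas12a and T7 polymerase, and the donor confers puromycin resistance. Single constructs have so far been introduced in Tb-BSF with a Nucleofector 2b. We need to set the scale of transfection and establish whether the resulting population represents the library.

A dense resistant culture from a few routine pulses could be mistaken for a complete library, although it would descend from far too few founders. Variants lost at transfection could then be scored as failures. We need 3.2 million founders, so we will combine Cas12a cutting with the Lonza Basic Parasite Nucleofector kit and heavy cell loads. In L. mexicana, cutting gives about 25-fold and the kit roughly another 20-fold over Tb-BSF. The kit estimate comes from one laboratory, and species differ, so we will measure our own rate.

1. We will calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). Assuming 10⁸ cells and 1% gives 3.2, rounded up to four. We will order eight.
2. For each cuvette, we will heat-sterilize 10 µg of linearized donor with 10 µg of validated 18S crRNA template in 20 µL of water.
3. We will wash 10⁸ cells once in Tb-BSF, resuspend them in 100 µL of kit reagent, and add the DNA. The 120 µL will receive one X-001 pulse in the kit's own cuvette. Reagent, cuvette and volume will be adopted together because their separate contributions are unknown.
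4. Cells will recover in 20–50 mL of medium per cuvette. After six hours, we will add puromycin at 40 µg/mL, having confirmed that this dose suits our host, and maintain selection for Cas12a.
5. We will run one pilot cuvette first, plating limiting dilutions under selection before appreciable growth. Efficiency equals −ln(fraction of empty wells) ÷ input cells per well. This value will set the final cuvette number, and we will repeat the measurement on the real pool.
6. We will subculture at 10⁷ cells/mL, always transferring more than 3.2 million viable transfectants.
7. We will sequence the pool alongside the plasmid library and flag missing or depleted variants before interpreting secretion.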